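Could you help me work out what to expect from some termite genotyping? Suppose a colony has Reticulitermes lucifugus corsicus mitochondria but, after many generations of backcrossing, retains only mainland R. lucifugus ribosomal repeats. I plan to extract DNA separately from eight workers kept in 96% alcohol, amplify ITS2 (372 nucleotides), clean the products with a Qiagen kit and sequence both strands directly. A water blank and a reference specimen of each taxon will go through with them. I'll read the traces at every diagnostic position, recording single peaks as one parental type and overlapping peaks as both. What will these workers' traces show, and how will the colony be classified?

All eight workers should show a single mainland peak at every diagnostic position, and your scoring will classify the colony as mainland R. lucifugus.

ITS2 lies within the nuclear ribosomal repeats. Since this colony retains only mainland repeats, there is no corsicus template to amplify, and the traces should match your mainland reference at those positions. The mitochondria contribute nothing to this product.

Could background noise pass for a second peak and suggest a hybrid? It would have to produce the corsicus base at precisely the diagnostic positions, on both strands, while sparing neighbouring positions and the mainland reference. The low, scattered background from a clean 372-nucleotide product is very unlikely to do that in one worker, let alone eight.

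The result will therefore describe the ribosomal type correctly, while leaving the colony's corsicus maternal ancestry unseen. To reveal that, sequence a mitochondrial gene such as COII from the same extracts, which would give a corsicus haplotype alongside the mainland ITS2.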